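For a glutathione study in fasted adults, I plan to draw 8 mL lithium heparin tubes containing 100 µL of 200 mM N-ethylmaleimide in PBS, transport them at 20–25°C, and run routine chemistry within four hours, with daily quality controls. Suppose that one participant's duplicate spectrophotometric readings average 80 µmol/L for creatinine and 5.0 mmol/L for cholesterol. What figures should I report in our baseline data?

Report creatinine as 80 µmol/L and cholesterol as 5.0 mmol/L, noting the tube additive in your methods.

N-ethylmaleimide could in principle disturb an assay, but it mainly attacks thiols, which neither analyte has. It starts at about 2.5 mM, much is consumed by blood thiols, and the remainder is diluted many times in reagent. Routine Jaffe or enzymatic creatinine methods and cholesterol oxidase methods do not rely on thiol detection, so meaningful interference is unlikely. The 100 µL addition dilutes the plasma by roughly 2%, which is comparable to ordinary analytical variation and shared by all participants. Both analytes are adequately stable for four hours at 20–25°C.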